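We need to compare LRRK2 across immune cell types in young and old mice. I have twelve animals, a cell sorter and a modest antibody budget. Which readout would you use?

I'd sort the populations and measure total LRRK2 by western blot. Intracellular flow is tempting, but endogenous mouse LRRK2 can be too scarce to separate from knockout background, even with an antibody that stains human monocytes well. Autofluorescence also rises with age, so background could masquerade as your result. A blot confirms the size, about 286 kDa, and needs only one good antibody. MJFF2 (c41-2) and N241A/34 are both knockout-validated choices.

Use six mice per age, matched for sex, and process young and old together on each sort day. Take B cells and T cells from spleen, and neutrophils and Ly6C-high monocytes from marrow. A viability dye plus CD19, CD3, CD11b, Ly6G and Ly6C covers these, with T cells serving as your low-expressing comparison. Record any enlarged spleens or tumours, and add CD21 and CD23 if you can, since age-associated B cells could shift the B cell average.

Aim for 0.5 to 1 million cells per lane, and run a dilution series on spare tissue first to find the linear range. Monocytes will probably be limiting. Neutrophil proteases readily destroy LRRK2, so lyse promptly with strong protease inhibition, ideally including DIFP if you're set up to handle it safely. Heat at 70°C for ten minutes, run a 3 to 8% Tris-acetate gel and use a wet transfer. Load equal cell numbers and check with a total protein stain, because housekeeping proteins vary between lineages. Put both ages on each gel alongside a common reference lysate, and borrow knockout lysate if possible. Six per group should reveal large differences but may miss subtle ones.

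For rare subsets, use flow only if wild-type cells separate clearly from knockout cells, and measure background for each population at each age. Lrrk2 BAC transgenic mice make myeloid staining measurable, but they overexpress the protein, and your question needs native levels. If protein is limiting, qPCR works on a few thousand sorted cells, although transcript may not track protein. Whichever you choose, include phosphatase inhibitors and freeze spare lysate, so you can check phospho-Rab10 for kinase activity later without more old mice.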